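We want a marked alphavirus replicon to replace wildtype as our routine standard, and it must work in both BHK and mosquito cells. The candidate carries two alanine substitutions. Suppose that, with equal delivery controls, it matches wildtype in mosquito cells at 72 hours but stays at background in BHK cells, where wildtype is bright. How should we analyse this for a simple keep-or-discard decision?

Your equal delivery controls dispose of the usual suspect, poor transfection.

A normal result after days of multiplication can also mislead, because descendants that lose a burden outcompete those that retain it. Worm lines can lose a founder's harmful mutation, probably through such purging. Your mosquito signal might likewise come from wildtype revertants, exaggerating the candidate's fitness.

That would matter if your decision depended on mosquito cells tolerating the substitutions. But you require both lines, and the candidate would fail in BHK cells whichever genome lit up the others.

Just compare its luciferase with wildtype and background in each line, as usual. On that result, record it as unsuitable because of the BHK failure and discard it, with no sequencing needed.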